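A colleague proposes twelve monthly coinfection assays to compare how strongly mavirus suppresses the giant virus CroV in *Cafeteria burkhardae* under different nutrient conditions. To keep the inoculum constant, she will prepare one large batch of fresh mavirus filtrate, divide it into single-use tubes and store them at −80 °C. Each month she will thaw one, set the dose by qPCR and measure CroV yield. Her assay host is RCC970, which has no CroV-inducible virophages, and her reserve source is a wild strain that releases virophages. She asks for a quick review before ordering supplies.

The storage step needs to change. A single freeze and thaw leaves free mavirus noninfectious, perhaps by damaging the particles. Counting DNA by qPCR would not reveal the loss, and she could mistake a dead inoculum for a lack of suppression. The wild strain cannot be trusted to replace it, since successive CroV infections bring out different virophage mixtures. Her standard should be a frozen host clone with mavirus integrated in its genome.

To build it, she should filter fresh lysate twice at 0.22 µm to exclude CroV, amplifying beforehand if the titre is low. She should then inoculate RCC970 without CroV and give integration a week, with transfers of 1 mL into 20 mL of new medium on alternate days. Cultures showing 0.1–0.3 mavirus copies per host genome by qPCR are the ones to clone, as multiple insertions should be uncommon there. After seeding at 0.3 cells per 200 µL well and growing for another week, she can identify carriers by polymerase B qPCR and cryopreserve them.

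Ahead of each assay, she should revive the same clone and infect it with CroV at a multiplicity of infection (MOI) of 0.01–0.1, double-filtering once 90% or more of the cells have died. That harvest is usually thin, so the schedule should include one amplification in unmodified RCC970, with mavirus at an MOI no higher than 0.01 and CroV at 0.1. A sensible routine is to refrigerate the resulting filtrate at 4 °C for no more than two weeks, quantifying each batch before dosing.

Before month one, she should carry out replicate recoveries from frozen cells, alongside unmodified host given only CroV. The product must be confirmed by sequencing and must need CroV to multiply. A midyear repeat would catch any decline in the bank.

I recommend approving the assays with this change, and keeping mavirus in live culture until thawed cells have delivered infectious particles.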